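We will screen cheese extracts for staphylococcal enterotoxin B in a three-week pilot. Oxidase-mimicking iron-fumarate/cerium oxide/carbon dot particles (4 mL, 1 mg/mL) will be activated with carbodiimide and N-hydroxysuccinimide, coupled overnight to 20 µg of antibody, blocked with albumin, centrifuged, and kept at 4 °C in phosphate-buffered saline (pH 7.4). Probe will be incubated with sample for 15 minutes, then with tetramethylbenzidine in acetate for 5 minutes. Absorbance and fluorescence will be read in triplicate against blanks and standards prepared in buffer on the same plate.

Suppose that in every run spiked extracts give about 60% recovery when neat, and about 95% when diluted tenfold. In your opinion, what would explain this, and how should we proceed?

The standards are in buffer, whereas the samples carry cheese protein, fat and salts. These can hinder antibody binding or alter the particles' catalysis, so the same amount of toxin gives a smaller response. Recovery rising from 60% to 95% on dilution is the expected pattern when such interfering material is thinned out.

Three weeks in refrigerated buffer could cost the probe some activity, but that would not explain this result. Blanks, standards and both extract dilutions use probe of the same age on the same plate, so each run's calibration absorbs any general drift. The gap also appears in every run, including the first, and a failing probe would not keep returning 95% in the diluted extracts alone.

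Dilution does have a cost, since the detection limit expressed in the original extract will be roughly ten times the limit in buffer. That is the limit to report and compare with your screening threshold. Reading neat extracts against buffer standards would underestimate toxin by about 40%.

In my opinion, this is a cheese matrix effect that tenfold dilution adequately removes. Proceed with the pilot using diluted extracts, multiply the measured concentrations by ten, and keep the same-plate standards and a spiked extract in each run.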